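When the thing that generates a signal can wander, a map of that signal gains false entries.

A viral tracer injected into the mouse cerebellar nuclei should reveal only their connections. Yet it can infect a neighbouring group of neurons, probably by flowing along a fibre tract, and their targets then appear on the cerebellar map.

Similarly, a red fluorescent reporter should mark only the root cells expressing it. Even when it is addressed to an internal compartment, some stays loose and enters surrounding cells, enlarging the apparent expression domain.

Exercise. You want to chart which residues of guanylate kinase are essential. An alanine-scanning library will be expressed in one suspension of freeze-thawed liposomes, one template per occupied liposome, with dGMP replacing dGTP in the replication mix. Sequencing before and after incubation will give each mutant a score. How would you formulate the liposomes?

Solution. This chart assigns each signal to the compartment where it appears, so movement between compartments will again add false positives. Functional mutants are the source, like the injection site or bright root cells, and dead mutants are the bystanders. In a standard expression membrane those bystanders replicate, probably using nucleotide that escapes in spite of its charge. Scores will be compressed, and essential residues may look replaceable.

A microscopist can recognise stray reporter by its position within the cell, but sequencing cannot recognise borrowed nucleotide. Reduce transfer beforehand, starting with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%. The cholesterol lowers cross-feeding without abolishing it. To measure the remainder, encapsulate wild-type and inactive templates separately, mix them 1:1 after the last thaw with DNase outside, and compare each template's amplification by qPCR with that in its unmixed batch.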